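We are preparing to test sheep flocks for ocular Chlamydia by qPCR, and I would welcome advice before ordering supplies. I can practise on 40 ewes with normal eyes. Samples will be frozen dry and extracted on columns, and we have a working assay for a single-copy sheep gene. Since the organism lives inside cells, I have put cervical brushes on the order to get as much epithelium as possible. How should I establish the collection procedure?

Choosing the roughest device is common, but it addresses only the detachment of cells. The head must also reach the mucosa, keep what it loosens and release it in the extraction tube. In healthy cats' eyes, expect a small flocked swab to deliver around five times the host DNA of a cervical brush. That may not carry over to sheep, so make the swab your provisional choice and test it.

Use a swab in one eye and a brush in the other, tossing a coin for each ewe. Leave out infected ewes and any with inflamed eyes, since inflammatory cells contribute DNA. Freeze and extract everything as you will in the survey, then run the sheep gene in duplicate with a standard curve.

Calculate each ewe's ΔCt as mean brush Ct minus mean swab Ct. If the differences look normally distributed, apply a paired t-test. The swab-to-brush yield ratio is (1 + E)^(mean ΔCt), with efficiency E equal to 1 for perfect doubling. Order on that result. Showing better Chlamydia detection would take a further comparison in infected sheep.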